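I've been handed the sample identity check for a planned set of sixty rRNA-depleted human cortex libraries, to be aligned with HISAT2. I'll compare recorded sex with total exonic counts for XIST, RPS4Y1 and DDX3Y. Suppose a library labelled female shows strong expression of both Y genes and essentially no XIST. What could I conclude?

These libraries will send many repetitive reads through a spliced aligner. An imperfect read can then be shared between two nearby copies, producing a false intron. HISAT2 will very likely do that here, and anyone assembling isoforms should first screen junctions by flanking similarity and genomic copy number.

But my question is only whether whole genes are expressed. Moving part of a read to an adjacent repeat can't create abundant RNA from two Y genes while erasing XIST. False junctions leave that answer untouched.

I could conclude that the library and its recorded sex disagree, probably through a swap or clerical error. I'll use the ordinary gene counts and trace any discordant sample through the records.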